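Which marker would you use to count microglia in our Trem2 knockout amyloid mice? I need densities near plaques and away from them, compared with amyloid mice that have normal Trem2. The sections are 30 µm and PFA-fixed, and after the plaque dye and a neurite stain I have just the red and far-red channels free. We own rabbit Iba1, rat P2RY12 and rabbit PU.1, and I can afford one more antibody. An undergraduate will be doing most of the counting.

I'd count PU.1-positive nuclei, with Iba1 in the other channel to confirm each cell. Microglia pile up around plaques in mice with normal Trem2, so Iba1 alone would undercount those clusters and shrink your genotype difference. Separate nuclei are much easier for an undergraduate to score. Skip P2RY12, because it falls in plaque-associated microglia and is better retained in knockouts.

Since your PU.1 and Iba1 are both rabbit, spend the money on goat anti-Iba1. Guinea pig Iba1 is a good alternative if your neurite antibody is goat.

1. Pilot both genotypes, starting with PU.1 at 1:200 and Iba1 at 1:500 for two nights at 4 °C in 5% donkey serum and 0.3% Triton. If PU.1 is weak, try pH 6 citrate at 80 °C for 20 to 30 minutes, before the plaque dye.
2. Use cross-adsorbed donkey secondaries, with PU.1 in far-red, where autofluorescence is lower. Include a no-primary control to show the student what lipofuscin looks like.
3. Take confocal stacks at 1 µm steps from four to six matched sections per mouse, choosing fields systematically. Check that staining reaches the middle of the section.
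4. Outline plaques with a fixed threshold in Fiji or QuPath. Reasonable zones are within 15 µm of the plaque edge for near, and beyond 50 µm from any plaque for away.
5. Have the student mark each PU.1 nucleus within an Iba1 cell body, stepping through coded stacks, since projections merge neighbors. Count ten stacks independently yourself and settle disagreements first.
6. Report cells per volume for each zone, with the mouse as your n. Also compare cells per plaque among similarly sized plaques, because Trem2 loss makes them less compact.

If PU.1 won't work, use Iba1 with a far-red nuclear dye such as TO-PRO-3 and count the enclosed nuclei. Either way, expect fewer microglia around knockout plaques, with a much smaller difference away from them.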